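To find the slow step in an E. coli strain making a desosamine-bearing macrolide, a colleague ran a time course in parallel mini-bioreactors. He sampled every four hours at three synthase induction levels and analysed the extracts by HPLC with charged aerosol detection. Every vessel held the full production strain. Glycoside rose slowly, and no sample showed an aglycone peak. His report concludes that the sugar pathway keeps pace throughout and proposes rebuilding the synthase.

Frequent sampling cannot settle this, because every vessel contained the sugar genes. Those genes can pull total polyketide production down by more than an order of magnitude while all the remaining product is glycosylated. The traces would then look just like these.

Repeat one induction condition with three independent cultures of the producer and three of a matched strain without sugar genes. Calibrate both compounds, check their extraction recovery, and convert to molarity, since this detector responds roughly to mass and the sugar adds mass. Then divide the producer's summed glycoside and aglycone by the control's aglycone.

A ratio close to one supports his proposal. A much smaller ratio puts sugar metabolism first. In that case, remove rmlC, wecDE and vioAB where present to stop the diversion of TDP-4-keto-6-deoxy-D-glucose, and retain rmlA and rmlB to make it. Extra sugar gene copies and synthase changes follow.

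The deletions can be worth about tenfold, but that estimate has a narrow basis in shake flasks. He should confirm it in his reactors by comparing absolute glycoside titre with the parent's.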